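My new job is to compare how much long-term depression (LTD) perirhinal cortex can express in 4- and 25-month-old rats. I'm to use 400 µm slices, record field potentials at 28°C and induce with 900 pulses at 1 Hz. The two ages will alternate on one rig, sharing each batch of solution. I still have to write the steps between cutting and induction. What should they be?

Most people would worry about differences between rigs or solutions, but both ages share them. I'm more concerned that I'll be copying a waiting period that suits vigorous tissue and applying it to tissue that may be sluggish. Until the stragglers have had their time, they can't be told from true failures. Toxoplasma with faulty mitochondrial DNA repair can survive a drug yet be counted dead, because it hasn't cleared visible patches in the host cells by the standard day.

My old slices could be those survivors, and a routine recovery period their counting day. I'd then report that ageing removes cortical LTD when it might merely postpone it. My waiting has to come before the train, though, since what may be developing is the ability to respond.

In rat CA1, this protocol gives essentially no LTD within three hours of dissection, despite stable baselines. It then emerges, more slowly in aged slices, which roughly catch up at 5–7 hours. I can't assume that cortex follows that timetable.

So I'll note the dissection time, hold slices in carbogenated solution at 28–30°C, and pilot both ages from three hours to beyond seven, one train per slice. My working plan is to induce at 5–7 hours with times balanced between ages. If either curve is still climbing there, I'll move both groups later.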